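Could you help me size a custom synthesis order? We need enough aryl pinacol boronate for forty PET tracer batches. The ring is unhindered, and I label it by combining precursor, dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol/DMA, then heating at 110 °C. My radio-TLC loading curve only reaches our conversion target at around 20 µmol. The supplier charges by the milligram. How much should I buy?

Multiplying 20 µmol by forty could greatly overstate your order, because combining everything at once can halve conversion at low loading. First stir the dried fluoride, dissolved in n-butanol, with only the copper solution for 5 minutes at room temperature. Then add the boronate and heat. The evidence for this is thin, so run replicates of both addition orders at 7 µmol with equimolar copper. Rebuild your curve with the pre-stir, lowering boronate and copper together. Buy forty times the lowest amount that reliably meets your target, plus a reserve.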